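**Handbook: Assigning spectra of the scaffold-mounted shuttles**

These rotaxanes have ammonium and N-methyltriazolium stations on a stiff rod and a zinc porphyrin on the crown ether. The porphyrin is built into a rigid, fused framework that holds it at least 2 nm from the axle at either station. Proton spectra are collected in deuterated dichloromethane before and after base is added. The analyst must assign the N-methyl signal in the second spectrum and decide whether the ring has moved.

The rigid framework is the deciding detail, because it keeps the porphyrin away from the triazolium. With a flexible tether, the protonated dication can apparently fold so that the porphyrin shields the vacant station. Losing that contact on deprotonation is the likely reason such compounds show a downfield methyl change of about 0.6 ppm. These shuttles cannot make the contact, so use the ordinary interpretation and expect N–CH₃ to move upfield.

1. **Assign the protonated form first.** Identify the methyl, the triazolium C–H and the methylenes beside each station. Use two-dimensional spectra where signals overlap, because every later difference depends on these starting positions.

2. **Confirm that deprotonation is complete.** The original signals should have been replaced, and more base should cause no further change. Keep solvent and temperature constant so that their effects are not mistaken for shuttling.

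3. **Take reference changes from a comparable undecorated shuttle.** This is appropriate because the distant porphyrin contributes little shielding at either station. Calculate each change as the deprotonated shift minus the protonated shift.

4. **Find the new methyl singlet upfield.** The arriving crown shields it, and there is no close porphyrin contact to lose. Verify that the peak integrates to three protons, since the base may also give signals nearby.

5. **Confirm movement at both stations.** The triazolium C–H should move downfield by roughly 1.5 ppm and any adjacent CH₂ by roughly 0.7 ppm. The methylenes flanking the ammonium should move upfield by roughly 1.2 ppm. Agreement shows that the crown has left one site and reached the other.

6. **Add acid and record another spectrum.** Recovery of the starting signals distinguishes reversible switching from decomposition.

7. **Report switching when these checks agree.** No conformer search is needed for this assignment. If they disagree, examine purity, conversion and peak identity before drawing a conclusion.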